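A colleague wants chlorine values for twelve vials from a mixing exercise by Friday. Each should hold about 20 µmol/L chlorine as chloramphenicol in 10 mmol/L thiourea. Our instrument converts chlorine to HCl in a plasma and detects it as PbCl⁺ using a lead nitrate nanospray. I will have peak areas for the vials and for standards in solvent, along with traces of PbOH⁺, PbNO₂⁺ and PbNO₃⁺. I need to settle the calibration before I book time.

Five hundred times more additive than chlorine makes me pause. The troublesome case I know of is glyphosate at around 500 µmol/L phosphorus. It takes nearly a third off the reagent ions at the apex but only about a tenth off the PbCl⁺ area, so correcting one by the other gives too much chlorine. For that matrix I would measure the response to added chlorine, subtract the unspiked signal and compare it with the same response in solvent.

My additive, though, is thiourea. At 10 mmol/L, with chlorine near 20 µmol/L, both PbCl⁺ and the reagent ions barely change. Those are exactly my conditions, so there is no loss worth correcting and no reason to book time for spiked pairs.

I'll bracket 20 µmol/L with solvent standards, subtract the reagent blank and fit area against concentration. I'll glance at the reagent traces as usual, since a dip would warn me that matrix was reaching the ionization region. The twelve vials get ordinary external calibration.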